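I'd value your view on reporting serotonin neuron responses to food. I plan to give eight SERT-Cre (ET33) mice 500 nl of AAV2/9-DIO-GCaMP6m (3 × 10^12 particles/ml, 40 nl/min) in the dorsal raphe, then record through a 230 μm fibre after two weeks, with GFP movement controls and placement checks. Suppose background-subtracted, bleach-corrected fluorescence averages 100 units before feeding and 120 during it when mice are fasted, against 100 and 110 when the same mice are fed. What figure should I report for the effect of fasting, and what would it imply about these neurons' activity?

Photometry pools calcium-dependent fluorescence from the labelled cells, so responses are expressed relative to baseline. Could non-serotonin neurons be contributing? They would need to supply a sizeable share of the light, and a Cre-dependent virus at this ordinary dose in adult SERT-Cre raphe should label overwhelmingly serotonin neurons, so I'm comfortable with that attribution.

Your responses are 20% ΔF/F fasted and 10% fed. I'd report that fasting increases the response by 10 percentage points, a doubling, with a confidence interval from the eight paired differences. With flat GFP controls, that implies stronger feeding-related activation of the serotonin population during hunger. It doesn't mean firing doubled, because fluorescence isn't directly proportional to spike rate.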